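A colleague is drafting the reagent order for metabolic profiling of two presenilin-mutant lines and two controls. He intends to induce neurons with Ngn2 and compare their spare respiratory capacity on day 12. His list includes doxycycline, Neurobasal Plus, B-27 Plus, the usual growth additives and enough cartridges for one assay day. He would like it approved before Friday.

This order covers only a condition in which these mutants look normal. Their spare capacity drops below controls after a day-5 move into a recipe built on B-27 minus antioxidants, by day 12 with miR-9/9* and miR-124 or day 20 with Ngn2 alone. Since laboratories' findings are mixed, he should run all four lines in both media at both ages. The recipe should become his default only if it uncovers or enlarges a deficit twice and leaves controls healthy. Add B-27 minus antioxidants and cartridges for four assay days, then approve the order.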